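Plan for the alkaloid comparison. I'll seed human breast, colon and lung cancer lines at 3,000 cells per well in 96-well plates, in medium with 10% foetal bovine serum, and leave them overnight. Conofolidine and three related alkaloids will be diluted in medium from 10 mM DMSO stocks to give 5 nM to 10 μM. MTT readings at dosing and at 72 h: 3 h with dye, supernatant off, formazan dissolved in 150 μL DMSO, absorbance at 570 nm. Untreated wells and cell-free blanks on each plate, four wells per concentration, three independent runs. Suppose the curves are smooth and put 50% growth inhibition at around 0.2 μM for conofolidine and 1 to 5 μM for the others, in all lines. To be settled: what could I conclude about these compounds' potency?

Let's follow the compound from the stock. Going from 10 mM to 10 μM brings along 0.1% DMSO, which our untreated wells lack. Could that slow growth? At 0.2 μM we have only 0.002%, and at 1 to 5 μM we have 0.01 to 0.05%. Most lines need roughly 0.5% or more for substantial inhibition, so solvent cannot plausibly explain these midpoints. It is also identical between compounds at each dose.

Once in the well, some alkaloid may bind serum or plastic, precipitate or degrade, and the rest reaches the cells. Those losses lower the free concentration, so our numbers describe the dose added in 10% serum, as is usual for this assay.

Now we follow the signal. Living cells reduce MTT to insoluble formazan. Direct reduction by alkaloid should be negligible, with micromolar compound against roughly millimolar dye. Arrested cells can enlarge and make more formazan each, which would somewhat understate inhibition, while suppressed metabolism would overstate it. To erase the ranking, though, this would have to shift the compounds' curves five- to twenty-five-fold relative to each other in every line, which is unlikely.

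When we remove the supernatant, we discard unused dye, most of the compound and floating cells, many of them dying. The formazan in attached cells stays and dissolves in DMSO. Blanks remove background absorbance, and the reading at dosing lets us subtract the starting population, so our final number measures net growth.

We can conclude that conofolidine is the most potent growth inhibitor of the four in these lines, with a 72-hour GI50 near 0.2 μM by MTT, about five to twenty-five times lower than the others. That figure alone does not distinguish arrest from killing or show selectivity for cancer cells.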